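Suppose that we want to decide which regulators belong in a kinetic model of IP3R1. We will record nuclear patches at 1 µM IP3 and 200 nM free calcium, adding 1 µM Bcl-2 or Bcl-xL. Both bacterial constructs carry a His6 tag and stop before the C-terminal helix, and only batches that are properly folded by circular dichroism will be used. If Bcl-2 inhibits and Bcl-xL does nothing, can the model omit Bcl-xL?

The usual worry would be denatured protein, but the folding requirement answers that. More important is that a shortened, soluble construct is speaking for a membrane protein. Regions outside the main domain can add contacts or hold partners in register, so removing them can hide a real interaction. In yeast two-hybrid tests, which report binding through cell growth, deleting one partner's membrane anchor can abolish the signal, possibly because it positioned the pair.

The missing helix here is also an anchor. A flat result could therefore reflect our cloning, and the model would lose an inhibitor and predict too much opening.

Bcl-xL cannot be omitted on these grounds. The evidence is thin and the mechanism unsettled, but purified Bcl-xL needs its anchor to inhibit under these conditions. Bcl-2 does not, so its success cannot vouch for the other construct. Prepare Bcl-xL residues 1–233 and verify the tail by intact mass, because ordinary gels miss bacterial clipping. Since the truncation folds well and is even more heat-stable, judge batches by function: titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, expecting half the release near 20 nM. Fit the model to recordings with 0.1, 0.3 and 1 µM of that protein.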